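A little unwanted lamp light slips through a surgical microscope's filter and bounces off the brain. It can make the spectral background climb with wavelength. Tell the software that backgrounds only fall, and that light contaminates the tumour-marker estimate, probably lowering weak signals.

Or take a flavin radical whose absorbance weakens when another protein binds, perhaps through shielding. Insist on its unbound spectrum, and the fit finds fewer radicals than exist. Each time, a rigid input sends its mistake into the output.

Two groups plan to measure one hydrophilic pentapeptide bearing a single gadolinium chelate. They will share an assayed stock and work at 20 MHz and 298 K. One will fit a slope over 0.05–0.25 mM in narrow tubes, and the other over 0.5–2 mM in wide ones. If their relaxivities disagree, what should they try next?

Their rigid input is the straight line, and their output is its slope. Even such a modest peptide can double its r1 between about 0.02 and 2 mM, apparently through self-association. Expect the concentrated series, then, to read higher. They might blame an instrument, or average two numbers that could both exceed the dilute value.

Have them run one common series of eight concentrations, from 0.02 to 2.5 mM, with replicated blanks and dilute samples. For every tube, they should divide the buffer-subtracted rate by concentration. If the range caused the dispute, their results should follow the same rising curve, which they should report. They may quote one relaxivity only if it is flat.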